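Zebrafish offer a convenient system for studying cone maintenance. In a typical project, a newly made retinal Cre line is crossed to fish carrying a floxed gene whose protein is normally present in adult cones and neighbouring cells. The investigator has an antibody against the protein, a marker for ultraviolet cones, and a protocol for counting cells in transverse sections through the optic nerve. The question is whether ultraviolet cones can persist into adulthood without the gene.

The Cre line is new, so nobody knows where it deletes completely. Recombination can vary by region. In mice, Rx-cre can delete throughout nasal retina while leaving patches elsewhere, so dorsoventral sections include many unrecombined cells. That pattern is documented only qualitatively and cannot be assumed in fish, but any fixed plane carries the same risk.

For a cell-autonomous effect, apparent loss is approximately true loss multiplied by the recombined fraction. A poorly placed section can thus make an essential gene seem optional.

Record each eye's side and mark its orientation before dissection. Stain wholemounts for the target protein, and identify the best-deleted territory without consulting cone numbers. Count there, using wholemounts or sections aimed through it, and report mosaic territories separately. Match control positions closely, since cone density also varies across the normal retina. If deletion proves uniform, the transverse protocol will serve.

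Then examine the remaining ultraviolet cones for the protein. Stained cones escaped deletion, whereas unstained cones demonstrate persistence without it.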